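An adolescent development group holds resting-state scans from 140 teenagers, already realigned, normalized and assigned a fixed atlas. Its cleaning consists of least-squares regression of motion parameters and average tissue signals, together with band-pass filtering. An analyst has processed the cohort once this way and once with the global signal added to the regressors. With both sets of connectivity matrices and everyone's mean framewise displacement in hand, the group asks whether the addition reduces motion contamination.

**1. Do the existing matrices suffice?**

Yes. A single execution is inadequate when cleaning includes a randomly initialized step such as ICA-AROMA. Each execution then removes somewhat different components, and subsequent DiCER can enlarge the variation enough to reverse a close comparison. That calls for about ten repetitions from the ICA onward, reported with their mean and range. This group uses only averaging, least squares and a fixed filter, which return the same answer whenever they receive the same images. The analyst can use what she has.

**2. How should she make the comparison?**

First, she confirms that both versions include the same teenagers and regions.

Second, within each version, she correlates every connection's strength with mean framewise displacement across participants. These correlations are the QC-FC values.

Third, she calculates their signed mean and their median absolute value. Both are needed because positive and negative correlations can cancel.

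Fourth, she draws 140 participants with replacement, recomputes both versions' summaries on that same draw, and stores the differences. After a few thousand draws, the 2.5th and 97.5th percentiles give a 95% interval for each difference.

Fifth, she calculates the rank correlation between QC-FC and the distance separating each pair of regions. Global signal regression can reduce overall motion associations while making them more dependent on distance.

Finally, she checks preserved signal, for example through the contrast between within-network and between-network connectivity.

**3. What may the group conclude?**

If median absolute QC-FC is lower with global signal regression and the interval for the difference excludes zero, the group can report reduced motion association, alongside any cost in distance dependence or network structure. If the interval includes zero, this sample does not clearly separate the options. More participants could sharpen that answer, whereas processing these scans again would leave it unchanged.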